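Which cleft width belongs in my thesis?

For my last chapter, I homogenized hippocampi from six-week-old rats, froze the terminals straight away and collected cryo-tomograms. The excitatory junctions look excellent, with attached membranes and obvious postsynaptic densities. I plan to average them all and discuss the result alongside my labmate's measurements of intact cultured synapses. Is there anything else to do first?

A quick average could overstate native width by up to about 30%. However good the density looks, a terminal carrying only an unsealed postsynaptic fragment can have a gap near 40 nm, compared with roughly 31 nm in whole neurons. Terminals with closed postsynaptic compartments stay around 32 nm.

Scroll through each junction, tag it closed, open or unclear, and report those groups separately for every preparation. The closed ones are your internal control. Since this effect is not firmly established, compare them with both your open group and your labmate's synapses.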